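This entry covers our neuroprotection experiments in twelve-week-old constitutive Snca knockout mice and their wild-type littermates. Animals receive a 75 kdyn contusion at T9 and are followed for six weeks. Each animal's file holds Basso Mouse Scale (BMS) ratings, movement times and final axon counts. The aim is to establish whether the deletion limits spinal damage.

1. Rate both genotypes drug-free, but interpret cautiously, because normally active knockouts can lag about two points despite retaining more axons.
2. After rating on days 7 and 14, give both genotypes SKF-81297 (1 mg/kg intraperitoneally), since stimulating D1/D5 receptors bypasses dopamine release. Include randomized vehicle groups, because validation is sparse.
3. Repeat the blinded rating after 15 minutes and compare individual changes. Temporary gains restricted to knockouts, without increased movement time, suggest that surviving circuits lack drive.
4. Assess protection histologically, because stepping reflects both tissue and drive.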